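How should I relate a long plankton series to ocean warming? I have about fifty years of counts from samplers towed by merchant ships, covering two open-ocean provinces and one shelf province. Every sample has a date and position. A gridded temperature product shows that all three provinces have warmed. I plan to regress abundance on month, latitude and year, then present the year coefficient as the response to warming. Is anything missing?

Best answer: First establish whether the water those ships sampled warmed. Offshore, sampling bias can equal or exceed the whole warming signal. One plausible reason is that routes slide across east–west temperature gradients, which month and latitude terms cannot correct.

For each province, extract two datasets from your product: all cells and months, and only those sampled, binned and weighted like your counts. Fit both with:

temperature = month effect + a × centered latitude + b × year + error

Compare the two values of b and their intervals. Examine monthly means separately, because consistently cold samples can still have the right trend.

If the slopes differ, try splitting sampled temperatures into a fixed cell-and-month climatology and an anomaly, then refit each. Any climatology trend comes from sampling, while the anomaly trend estimates local warming. Where disagreement persists, report abundance trends for the sampled locations, and withhold attribution to regional warming.

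Your shelf province may well agree, but evidence for that pattern covers few regions, so check all three.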